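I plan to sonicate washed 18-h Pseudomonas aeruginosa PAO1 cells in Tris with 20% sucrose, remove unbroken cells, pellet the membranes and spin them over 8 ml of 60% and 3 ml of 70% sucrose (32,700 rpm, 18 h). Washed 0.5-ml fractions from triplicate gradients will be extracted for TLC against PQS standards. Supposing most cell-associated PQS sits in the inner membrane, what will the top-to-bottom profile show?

A misleading profile could arise with reproducible gradients and perfect TLC standards, because neither shows which membrane occupies a fraction. Working backwards, the first candidate is a failure to separate the membranes. Inner membrane has a density of roughly 1.15 to 1.18 g/ml, while the LPS-rich outer membrane is roughly 1.22 to 1.25 g/ml. At the conventional weight-per-volume concentrations, 60% and 70% sucrose are about 1.22 and 1.26 g/ml. Inner membrane should therefore stop on the 60% layer, while outer membrane moves into or through it towards the 70% cushion, with 18 hours allowing ample time. Weight-per-weight solutions would hold both near the top, but that would be a preparation error, evident from the missing lower band.

Further back, sonication could create hybrid vesicles or let hydrophobic PQS move between membranes. Some mixing is likely, but reversing the result would require much of the inner membrane pool to end up in dense material. Ordinary cross-contamination gives shoulders and intermediate signal while leaving two distinguishable populations. PQS is also poorly soluble in water, which favours its retention during washing and limits transfer once the bands separate. These effects are more likely to soften the contrast than to move the main peak. Succinate dehydrogenase and KDO measurements would confirm the identities of the inner and outer membrane bands, respectively.

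The profile should therefore show a dominant PQS peak near the top, at the boundary between the sample and the 60% sucrose, coinciding with the inner membrane. The signal should fall through most of the 60% layer, then show a smaller peak near the 60/70% interface, where outer membrane collects. That second peak should lie roughly 8 ml, or sixteen fractions, below the first, with little PQS at the very bottom.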